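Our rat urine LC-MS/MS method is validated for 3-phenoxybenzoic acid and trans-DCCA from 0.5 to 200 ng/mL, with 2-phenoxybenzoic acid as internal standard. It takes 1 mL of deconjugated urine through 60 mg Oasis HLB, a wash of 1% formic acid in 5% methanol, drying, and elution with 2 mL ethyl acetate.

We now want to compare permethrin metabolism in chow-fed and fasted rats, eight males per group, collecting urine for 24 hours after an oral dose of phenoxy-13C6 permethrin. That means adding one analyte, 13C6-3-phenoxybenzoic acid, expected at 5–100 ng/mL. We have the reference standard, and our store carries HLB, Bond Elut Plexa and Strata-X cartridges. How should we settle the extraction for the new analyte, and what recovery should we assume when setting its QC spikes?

The method was validated for 3-phenoxybenzoic acid in rat urine, and the new analyte is that same molecule with six heavier carbons. That substitution has no practical effect on its acidity, hydrophobicity or solubility in ethyl acetate. It will stay neutral and retained during the acidic wash and elute with the unlabeled compound. The expected 5 to 100 ng/mL is inside the validated range, so comparing Plexa and Strata-X would only reopen a settled choice.

Could the label cause trouble elsewhere? The phenoxy ring survives ester cleavage and oxidation to the acid, so all six labels remain. Assuming the usual negative ion transition, m/z 213 to 93 becomes 219 to 99. Natural isotope contributions six mass units above unlabeled 3-phenoxybenzoic acid or the internal standard are negligible. This labeled compound often serves as an internal standard itself, which would be a real conflict, but this method uses 2-phenoxybenzoic acid. Its conjugates should also hydrolyze just as the unlabeled ones do.

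Fasting is the remaining change, since it can alter urine volume, pH and composition. I don't see that as a reason to change sorbent, because deconjugation is normally buffered, and salts and ketone bodies compete poorly with an aromatic acid on HLB. Ion suppression could differ between groups, however, and a positional isomer need not track it exactly. That is only a possibility, but it would follow the very comparison being made, and it is cheap to check by preparing some of the QCs in blank urine from fasted rats.

I am highly confident that the extraction will transfer. I would keep the HLB procedure unchanged, calibrate the new transition with the reference standard, and assume the recovery already measured for unlabeled 3-phenoxybenzoic acid in the validation. I would spike QCs at nominal concentrations such as 1.5, 50 and 150 ng/mL in fed and fasted blank urine, with no upward adjustment for recovery, since calibrators taken through the same extraction account for that loss.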